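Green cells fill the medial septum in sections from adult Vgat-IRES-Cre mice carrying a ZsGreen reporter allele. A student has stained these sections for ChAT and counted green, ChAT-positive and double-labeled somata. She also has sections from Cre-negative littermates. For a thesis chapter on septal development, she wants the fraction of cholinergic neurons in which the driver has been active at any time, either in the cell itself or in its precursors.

Start with how a cell turns green. Cre removes a stop cassette, and that deletion persists through division and maturation. Thus, green cells comprise those expressing Cre now plus those with only past expression.

The second group causes trouble when green is taken to mean currently GABAergic, since this cross can label most basal forebrain cholinergic neurons. Someone patching adult GABAergic cells should instead inject about 30 nl of Cre-dependent AAV into adults and wait four weeks. With ChAT-Cre, past expression usually adds few wrong cells here, so cross and virus are similarly specific, subject to ChAT staining.

This student asks about activity at any time. Both groups belong in her numerator, and adult virus would miss one of them. The ordinary calculation is therefore right:

Fraction with a history of driver activity = green ChAT-positive cells ÷ all ChAT-positive cells.

She should calculate this for each mouse. Labeling differs between labs and subregions, so she should check that her Cre-negative sections are dark and confine her conclusion to the septum.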